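A cardiac physiologist naturally assumes that dye fluorescence recorded over the right ventricle comes from its wall. In mice, that wall is so thin that the septum behind it probably contributes, making activation look late. More generally, signal borrowed from a neighbour can be both reproducible and misleading.

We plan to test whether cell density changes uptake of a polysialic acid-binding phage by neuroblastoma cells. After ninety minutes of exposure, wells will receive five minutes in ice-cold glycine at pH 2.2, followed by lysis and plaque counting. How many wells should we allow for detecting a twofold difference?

Replication cannot help until the readout separates adjoining compartments, because whatever it pools, it pools every time.

- The ventricular wall corresponds to the cell interior.
- The suspected septal light corresponds to phage on the surface.
- The false delay corresponds to inflated uptake, which could create or conceal a density effect.

The glycine step does not solve this. Acid can damage these cells without removing all the phage, and proteases give only partial inactivation. Substitute three five-minute rounds of fresh medium with 1 mg/mL polysialic acid at 37 °C, then wash five times in PBS to carry off the displaced phage.

Budget two wells per measurement, handled identically except that one is left unlysed. Its titer should be small, and is subtracted from its partner's. Pilot these pairs at each density on separate days, and calculate the replicates needed from the variation in the corrected titers.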